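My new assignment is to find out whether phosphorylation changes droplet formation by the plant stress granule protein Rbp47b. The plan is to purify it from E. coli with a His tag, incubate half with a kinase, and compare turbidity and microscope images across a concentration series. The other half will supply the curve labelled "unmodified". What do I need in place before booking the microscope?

I need to earn that label first. Having no kinase domain doesn't guarantee that a protein leaves E. coli free of phosphate. AtUBP1b arrives with it on serine, threonine and tyrosine. One protein is too little to predict Rbp47b from, but I could be comparing two phosphorylated samples and mistaking similar curves for no effect of phosphate.

So I'll test my stock. I'll give 10 nmol of protein 2000 units of lambda phosphatase in 50 µL of buffer with 2 mM MnCl2, at 30 °C for 1 hour. A known phosphoprotein gets the same treatment, to prove the reagents. Then I'll probe about 5 µg per lane, before and after treatment, for phosphoserine and phosphothreonine.

If the untreated stock shows nothing, I can continue with a baseline sample, remembering that tyrosine and some other sites escape these antibodies. If its signal disappears on treatment, it was phosphate, and I'll start both halves from treated protein, with the phosphatase removed so it can't undo my kinase's work. If signal lingers, I'll need a Phos-tag gel or mass spectrometry before calling anything unmodified.

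It may well linger. Going by the look of the blots alone, lambda clears AtUBP1b's lower band but merely weakens the upper one, and doubling the dose doesn't finish the job. That could mean resistant phosphate, incomplete digestion or nonspecific antibody binding. I won't switch to calf intestinal or shrimp phosphatase, which anecdotally make no visible difference.

Above all, both halves must come from one preparation and receive the same ATP, buffer and incubation. The half without kinase goes on every blot and site map, and only what exceeds it counts as the kinase's doing. I'll run the phosphatase blot first and label that curve "no kinase" until I know what it carries.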